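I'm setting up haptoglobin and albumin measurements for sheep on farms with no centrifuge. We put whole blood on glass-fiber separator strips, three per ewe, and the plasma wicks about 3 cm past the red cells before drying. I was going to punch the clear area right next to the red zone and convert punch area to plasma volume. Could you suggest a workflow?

That punch could make your ewes' concentrations look nearly double what the remaining plasma would give, because protein recovery peaks beside the cells and then tapers.

Measure from the red edge, cut across at 5 and 20 mm, and extract everything between the cuts. When proteins rise or fall together among a ewe's replicates, multiply each result by her strips' average total protein divided by that strip's total. Save the originals.

These distances rest on sparse human data, so first assay successive 5 mm slices from triplicate strips of at least two ewes to see where recovery flattens.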